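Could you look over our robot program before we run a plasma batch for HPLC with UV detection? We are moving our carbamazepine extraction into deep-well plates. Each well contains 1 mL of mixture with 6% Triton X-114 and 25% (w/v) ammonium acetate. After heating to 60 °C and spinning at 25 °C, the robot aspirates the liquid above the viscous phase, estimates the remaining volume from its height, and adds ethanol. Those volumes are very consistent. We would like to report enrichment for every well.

The 25% ammonium acetate is what stands out. At 20–30%, the surfactant can settle with aqueous liquid both above and below it. Aspirating from above has the same weakness as decanting, and your height reading would count any liquid underneath as extract. Every well could share that error and still agree closely.

Prepare the same plasma mixture in a clear vessel of similar shape, process it identically, and locate the viscous band. If it is in the middle, remove the top layer, lower a microsyringe to the bottom, and slowly draw out the liquid beneath the band. Add an equivalent fine-needle step to the program, or do it by hand, ahead of both the height reading and the ethanol. Re-spin to check for leftover water, and assay the removed liquids for carbamazepine.

Then calculate theoretical enrichment as sample volume divided by isolated surfactant volume, saying which sample volume you mean and correcting for the ethanol. A retained lower layer as large as the extract would halve the apparent enrichment before dilution.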